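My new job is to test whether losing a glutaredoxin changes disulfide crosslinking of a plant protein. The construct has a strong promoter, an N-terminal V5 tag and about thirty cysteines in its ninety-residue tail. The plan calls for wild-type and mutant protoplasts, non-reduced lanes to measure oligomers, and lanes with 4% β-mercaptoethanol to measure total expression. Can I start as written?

What gives me pause is how little it might take to produce a full signal. Once an output has topped out, the process behind it can vary widely unseen. Mice with a less sensitive appetite receptor cut their feeding normally after a large dose of its activator, and only a small dose tells them apart from their littermates.

Thirty cysteines could be my large dose. A single bond probably suffices to keep a subunit out of the monomer band, so both genotypes may be solid oligomer, and I'd dismiss the enzyme. Separately, 4% is known to be capable of leaving such proteins partly linked. Reading its monomer band as total protein could make stronger crosslinking look like weaker expression.

I need a matched reductant series, because the difference may appear only partway to full reduction. After lysis with N-ethylmaleimide, I'll try 0, 1, 4, 10 and 30%, with identical heating and the genotypes in adjacent lanes. I'll compare oligomer fractions where wild type shows both forms, and repeat there with new preparations. I'll estimate expression from the strongest dose only if the oligomers really collapse.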